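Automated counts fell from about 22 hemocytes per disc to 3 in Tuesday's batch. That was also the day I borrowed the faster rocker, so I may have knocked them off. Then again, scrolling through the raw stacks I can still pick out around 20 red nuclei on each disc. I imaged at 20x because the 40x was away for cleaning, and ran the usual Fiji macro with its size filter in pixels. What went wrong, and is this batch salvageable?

The size filter is almost certainly discarding your hemocytes, and the batch should be salvageable without restaining. You can still see about 20 nuclei per disc, close to your usual 22, so the rocker hasn't knocked them off. With the same camera or scan settings, a nucleus at 20x is half as wide in pixels and covers a quarter of the area, so most will fall below a cutoff chosen at 40x.

Check the pixel size under Image > Properties for an old stack and a Tuesday stack, since zoom or binning may also have differed. If the pixels are twice as wide, divide both area limits by four, so that 100 to 800 pixels would become 25 to 200. Halve any lengths set in pixels too, such as blur and rolling ball radii. If the macro filters 3D volumes, account for any change in z-step as well.

The quickest confirmation is to run one disc with the minimum size set to zero and look at the measured areas. The missing nuclei should appear just below your old cutoff. If they are absent from the thresholded mask altogether, adjust the smoothing and threshold, since the objective also changes brightness. If neighbours have merged, add a watershed step.

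Then compare the corrected macro with blind hand counts on five or six discs, checking the outlines as well as the totals. The 20x field is larger, so make sure you are counting the same anatomical region. If the nuclei are too coarsely sampled to separate reliably, count the batch with Cell Counter, or keep the slides cold and dark and reimage when the 40x returns. Before pooling batches, it is worth imaging a few discs with both objectives to confirm that the counts agree.

For future runs, set the limits in square microns, with "Pixel units" unticked in Analyze Particles, and have the macro save an outline overlay for each disc.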